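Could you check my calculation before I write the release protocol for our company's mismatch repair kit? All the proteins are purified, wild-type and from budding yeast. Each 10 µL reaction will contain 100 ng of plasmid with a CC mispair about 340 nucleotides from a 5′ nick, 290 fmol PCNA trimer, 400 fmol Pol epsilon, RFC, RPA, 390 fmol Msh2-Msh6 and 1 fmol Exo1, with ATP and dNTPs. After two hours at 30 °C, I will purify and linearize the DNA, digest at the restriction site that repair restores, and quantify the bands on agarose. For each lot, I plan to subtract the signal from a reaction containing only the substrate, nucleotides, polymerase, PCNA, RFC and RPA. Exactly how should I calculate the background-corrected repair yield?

Your subtraction is sound in form, but its meaning depends on the blank, which omits both Msh2-Msh6 and Exo1.

Leaving Mlh1-Pms1 out of the kit is fine, because a 5′ nick already gives Exo1 its entry point. CC is a relatively weakly recognized mispair, which may lower your signal but doesn't alter the calculation. Pol epsilon displaces strands poorly, so it is unlikely to copy through 340 nucleotides unaided, and your blank should be nearly empty.

That blank could, however, miss the background that matters. Exo1 can excise from a nick without Msh2-Msh6, and any gap that passes the mispair will restore the site when filled. Using only 1 fmol, with RPA present, should restrain this, but the enzyme has two hours to act repeatedly. Your subtraction would count any such product as mismatch repair, potentially flattering a lot with weak Msh2-Msh6.

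I would therefore use a blank containing everything, including the same lot of Exo1, with only Msh2-Msh6 replaced by its storage buffer. Incubate and digest it alongside the complete reaction.

For each lane, subtract local gel background from unsaturated bands and calculate f = (A + B)/(A + B + U), where A and B are the two repair-specific fragments and U is the full-length linear DNA. An intercalating stain reports mass, so summing both fragments needs no length correction.

Then report corrected yield (%) = 100 × (f complete − f without Msh2-Msh6). This is the percentage of recovered substrate whose repair depends on Msh2-Msh6. Don't double it, since each repaired plasmid becomes one cleavable molecule.

I expect this blank to be low, though probably above your original one. I can't predict the gap, but I am confident that this is the appropriate subtraction. Set a release limit on the blank itself as well, so that excess nuclease activity cannot pass unnoticed.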